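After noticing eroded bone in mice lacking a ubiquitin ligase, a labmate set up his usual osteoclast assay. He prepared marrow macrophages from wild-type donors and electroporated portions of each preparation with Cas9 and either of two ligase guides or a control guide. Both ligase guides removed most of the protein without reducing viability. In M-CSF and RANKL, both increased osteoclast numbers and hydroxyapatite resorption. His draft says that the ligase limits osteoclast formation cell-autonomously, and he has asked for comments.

Claims like this are unsafe when the marrow comes from an animal lacking the gene throughout its body. Abnormal stroma or circulating factors can then condition the precursors before harvest, and the effect can persist in defined medium. Here the donors were wild type. Edited and control cells came from the same preparations and first differed at electroporation, so their life in the mouse cannot explain the result.

He can proceed with an ordinary paired analysis. He should average technical wells, subtract the control value from each guide's value within each donor, and report the mean differences with confidence intervals, counting donors as the replicates. The immunoblots and viability data belong alongside the counts. Agreement between independent guides makes an off-target explanation unlikely.

The sentence in his draft can stand as a conclusion about cultured precursors. The greater resorbed area may simply follow from having more osteoclasts, so it need not mean that each is more active. How much this role contributes to erosion in the mice is a separate question for lineage-restricted deletion.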